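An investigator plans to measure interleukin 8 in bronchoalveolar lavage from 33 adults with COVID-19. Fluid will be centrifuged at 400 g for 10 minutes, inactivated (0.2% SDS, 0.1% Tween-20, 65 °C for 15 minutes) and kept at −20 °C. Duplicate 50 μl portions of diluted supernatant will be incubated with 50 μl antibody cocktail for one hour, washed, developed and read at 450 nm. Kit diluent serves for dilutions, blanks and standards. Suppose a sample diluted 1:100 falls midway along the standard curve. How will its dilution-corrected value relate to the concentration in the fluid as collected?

The reading multiplied by 100 should be a good estimate of the interleukin 8 concentration in the collected fluid, allowing for any volume added during inactivation.

The inactivation could mislead if it destroyed the epitopes or left enough detergent to disturb the antibodies. However, interleukin 8 is a small, robust, disulfide-stabilised protein, so 15 minutes at 65 °C should cause little lasting loss. Dilution reduces SDS to 0.002%, and the antibody cocktail halves that to 0.001%, too little to affect binding appreciably. The diluted sample is also 99% kit diluent, closely matching the standards, and it falls midway along the curve, where interpolation is most reliable.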